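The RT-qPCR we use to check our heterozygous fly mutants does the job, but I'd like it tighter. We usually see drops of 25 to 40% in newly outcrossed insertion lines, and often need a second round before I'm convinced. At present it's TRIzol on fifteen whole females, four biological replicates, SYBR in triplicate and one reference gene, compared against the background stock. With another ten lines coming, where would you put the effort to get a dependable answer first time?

I'd put the effort into more biological replicates, better matched controls and two more reference genes. Your drops are plausible for heterozygotes, where even a null usually gives only 50%, but they amount to just 0.4 to 0.7 cycles. Four replicates and one reference will often leave that uncertain.

Go to eight replicates per genotype, each from a separate vial, with five to ten flies per sample and technical duplicates. If the standard deviation of your delta Ct is about 0.25 cycles, that gives a good chance of detecting a 25% drop. Check your old runs, because at 0.4 you would need about sixteen.

Use non-carrier siblings from the last outcross as controls, since they share the vial and most of the background. Match age, mating status and collection time. Whole females vary considerably in ovary content, so use males or heads if the gene is expressed there and the question allows it. Otherwise, standardise density and feeding and collect at three to five days.

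Normalise to the geometric mean of three references, such as RpL32, eEF1alpha1 and alphaTub84B, after checking their stability in your samples. TRIzol and SYBR are fine. Treat with DNase, reverse transcribe equal amounts, say 500 ng, and process each mutant with its controls in the same batch and plate. Confirm 90 to 110% efficiency, a single melt peak and clean no-RT controls.

Before ordering primers for the new lines, look at where each insertion sits. An amplicon upstream can count truncated transcripts, and one shared with unaffected isoforms dilutes the drop. For intronic insertions, span the exon junction that the element interrupts.

Analyse delta Ct values and report the fold change with its confidence interval, fixing the sample size beforehand. Wherever homozygotes or flies over a deficiency survive, even just as larvae, test those too, as the larger effect is much easier to call. For lines that remain borderline, digital PCR helps if the scatter is technical. If a line shows no drop, or a rise, check it by PCR across the element-flank junction before repeating the qPCR, since outcrossing by mini-white eye colour can retain a darker second insertion and lose the intended one.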